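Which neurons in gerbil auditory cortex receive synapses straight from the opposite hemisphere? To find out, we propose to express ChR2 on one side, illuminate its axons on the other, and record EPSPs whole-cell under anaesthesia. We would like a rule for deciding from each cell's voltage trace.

Direct and relayed inputs both produce EPSPs, but relaying requires local spikes and extra time. Blocking spikes can therefore reveal which latencies indicate direct contact. This works in mouse motor cortex in vivo, where early EPSPs evoked at 20 mW outlast 1 mM topical TTX, perhaps without needing 4-AP.

Begin with those settings in gerbils, verifying spike block. Add 100 µM 4-AP in several cells, and dispense with it only if early EPSPs already survive and no lost ones recover. Compare pre-drug onsets, taken at 10% of peak, between survivors and the others. Overlap means continuing with drugs. Given a gap, put your cutoff there and infer further connections drug-free under unchanged light.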